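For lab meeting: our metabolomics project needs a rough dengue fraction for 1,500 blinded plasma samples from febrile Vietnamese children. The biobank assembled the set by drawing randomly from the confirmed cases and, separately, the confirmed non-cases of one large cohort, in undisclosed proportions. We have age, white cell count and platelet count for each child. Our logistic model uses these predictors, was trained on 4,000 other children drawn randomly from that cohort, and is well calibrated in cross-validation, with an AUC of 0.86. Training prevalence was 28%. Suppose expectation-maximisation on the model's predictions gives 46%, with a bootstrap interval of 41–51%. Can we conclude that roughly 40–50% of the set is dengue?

Expectation-maximisation corrects for a change in prevalence provided that the predictors are distributed the same way within cases, and within non-cases, in both the training and target sets. The main question is therefore whether assembling your set changed anything besides the proportions.

Age, white cell count and platelet count all vary with setting, severity and day of illness, so samples from another hospital, or a set enriched for severe dengue, could badly mislead the method. Here, though, both sets come from one cohort, and the biobank drew randomly within each diagnostic group. That preserves the within-group distributions apart from sampling noise. Other infections that lower platelets will make some non-cases resemble dengue, but they should be about as common among the training non-cases, so the model already accounts for them. Requiring a confirmed diagnosis could exclude ambiguous children, but the training children also needed known diagnoses to fit the model.

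The method also amplifies errors in the predicted probabilities. Your model is well calibrated in cross-validation on the relevant population, and 4,000 children, including about 1,120 cases, leave little room for overfitting three predictors. Its raw predictions will be too low for a set richer in dengue, but that is precisely the shift the algorithm corrects. An AUC of 0.86 means that many individuals would be misclassified, which widens the interval without preventing estimation of the overall fraction.

As for that interval, 1,500 known diagnoses would give a sampling margin of about 2.5 percentage points. Yours is twice that, which is reasonable for inferred diagnoses at this level of discrimination. If the bootstrap held the model fixed, it omits some training uncertainty, but with so large a training set this is unlikely to alter a rough answer.

Yes, you can report that roughly 40–50% of the set is dengue, with a best estimate of 46%. The sampling design leaves little risk of a bias large enough to matter.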